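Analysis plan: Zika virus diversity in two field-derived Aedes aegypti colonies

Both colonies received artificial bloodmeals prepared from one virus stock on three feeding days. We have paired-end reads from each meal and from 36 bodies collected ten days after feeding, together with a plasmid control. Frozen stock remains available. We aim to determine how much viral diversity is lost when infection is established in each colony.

We will validate the baseline first. Some blood batches add false G>U calls, probably through oxidation, which would exaggerate the loss. The plasmid never touched blood and cannot exclude this. Evidence for the effect is limited, so correction will depend on our data.

1. We will call variants separately at matched depth. We will avoid a 2% cutoff, which could discard most genuine input variants.
2. Our deciding check will compare all twelve substitution types, in genome orientation, across meals and bodies. Each X>Y rate will equal Y bases at consensus X sites divided by total depth there.
3. We will plot calls by position and type. Rare, scattered G>U enriched only in meals will suggest damage, while an excess everywhere will point to shared processing. Comparable spectra will be left uncorrected.
4. We will replace affected meals with an unaffected meal or sequenced stock. Otherwise, we will exclude G>U in the affected frequency range from all samples and flag those calls as uncertain.
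5. We will report diversity (1 − Σp² per site, for allele frequencies p) with and without G>U.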